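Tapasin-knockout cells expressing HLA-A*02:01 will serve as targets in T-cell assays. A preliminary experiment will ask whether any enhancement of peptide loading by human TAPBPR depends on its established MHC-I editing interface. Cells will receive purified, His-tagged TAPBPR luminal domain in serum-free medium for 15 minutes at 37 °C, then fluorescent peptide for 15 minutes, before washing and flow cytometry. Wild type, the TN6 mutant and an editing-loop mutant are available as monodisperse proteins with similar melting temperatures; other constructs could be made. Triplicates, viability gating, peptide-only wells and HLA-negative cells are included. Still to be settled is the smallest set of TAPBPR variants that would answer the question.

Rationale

The question requires one protein that shows the enhancement and one that cannot engage MHC-I through the established interface. Wild type supplies the first, and HLA-A*02:01 is a favourable client, particularly on tapasin-deficient cells, whose surface molecules tend to carry readily exchanged peptides. TN6 disrupts MHC-I binding and is the natural candidate for the second, provided that a difference between the two has no other plausible explanation.

An inactive mutant might simply be a damaged protein. Here, however, TN6 is monodisperse and melts at a temperature similar to wild type, so selective unfolding or aggregation during half an hour at 37 °C is unlikely. Both proteins also carry the His tag, which makes TN6 a suitable control for the tag and for any carrier effect of adding protein to serum-free medium. A second interface mutant or an irrelevant protein would contribute little.

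Fluorescence could also rise without groove loading, through peptide sticking to cells, entering by endocytosis or accumulating in dead cells. The HLA-negative cells reveal the first two, and viability gating removes the third. Spontaneous exchange on unstable HLA molecules may be appreciable without tapasin, but the peptide-only wells measure it directly and define the baseline for any enhancement. None of these calls for another variant.

The editing-loop mutant has the strongest remaining claim to inclusion, since the loop contributes to peptide exchange. Such a protein can still bind MHC-I and retain some activity, however, so continued loading would be compatible with complete dependence on the interface. Reduced loading would help explain how bound TAPBPR promotes exchange, which lies beyond this preliminary question.

The experiment will therefore compare wild type and TN6 at matched concentrations, with the controls already listed. Enhancement by wild type that falls to about the peptide-only level with TN6 will be read as dependence on the established interface. Confidence that this pair is sufficient is high, and no new construct is needed.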